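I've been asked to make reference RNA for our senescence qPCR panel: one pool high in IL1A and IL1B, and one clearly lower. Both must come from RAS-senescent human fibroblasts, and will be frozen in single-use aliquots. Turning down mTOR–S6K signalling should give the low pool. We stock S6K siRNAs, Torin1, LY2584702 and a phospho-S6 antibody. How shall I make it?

Freeze–thaw damage needn't occupy me, as each aliquot gets used once. What I notice is that I'm treating several tools as interchangeable because they share a pathway. Each leaves different things running, and a single marker can't certify all the outputs. If I picked the S6K inhibitor and approved the batch by blot, I could fill a freezer box with two nearly identical pools.

I couldn't deduce that from the pathway diagram, and its cause is unsettled, but in these cells LY2584702 takes phospho-S6 away while leaving most of the IL1A and IL1B. Knocking down either kinase brings cytokines down with scarcely any change on that blot. The antibody would be the wrong acceptance test.

I'll pilot combined S6K1/2 knockdown and 25 nM Torin1, refreshing the drug every two days, each against its matched control. Then I'll scale up whichever separates the pools better, and approve the batch by measuring the two transcripts themselves before aliquoting.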